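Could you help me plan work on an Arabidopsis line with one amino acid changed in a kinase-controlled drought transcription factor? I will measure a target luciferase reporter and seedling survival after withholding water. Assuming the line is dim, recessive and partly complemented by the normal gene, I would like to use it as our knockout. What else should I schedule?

First, silence the gene in both mutant and normal plants, with empty-vector controls, and score light output apart from survival. Recessiveness and complementation can hide an active repressor, as they do for worm ATF-7 P58S. Why does that protein keep repressing? My best bet is that it misses a phosphorylation that would make it an activator. Your plant protein needs its own test, and brightening after silencing would show that it causes the defect. If nothing shifts, check the silencing. Compare the line with true nulls, both watered and dry, and use those nulls as your knockouts meanwhile.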